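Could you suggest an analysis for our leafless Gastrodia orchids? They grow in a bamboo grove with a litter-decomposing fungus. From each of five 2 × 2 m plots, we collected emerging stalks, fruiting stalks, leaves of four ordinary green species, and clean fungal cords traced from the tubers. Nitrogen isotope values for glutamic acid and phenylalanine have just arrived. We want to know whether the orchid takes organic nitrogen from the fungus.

Compare the orchid with its neighbours and its fungus one amino acid at a time. Use the emerging stalks, since lignified ones may read a few per mil higher.

For glutamic acid (Glu), then phenylalanine (Phe), calculate ε = orchid δ15N − mean δ15N of that plot's green plants. Next calculate orchid minus cords for each. You have support when both ε values stand clearly above the variation among green plants, and Phe exceeds the cords by more than Glu does. With a decomposer partner, ε values around 10‰ would be unsurprising.

Don't expect Phe to match the cords. It may be some 10–20‰ higher, with Glu nearly unchanged. That rise cancels the Glu enrichment acquired in the fungus, so a conventional trophic position based on Glu − Phe would make your orchid look autotrophic.

Evidence for those offsets is sparse, so check consistency across plots. Also confirm that the cords give roughly 2–3 in (Glu − Phe + 8.4)/7.6 + 1, and compare bulk δ13C, δ15N and nitrogen content. Only tracers would prove transfer.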